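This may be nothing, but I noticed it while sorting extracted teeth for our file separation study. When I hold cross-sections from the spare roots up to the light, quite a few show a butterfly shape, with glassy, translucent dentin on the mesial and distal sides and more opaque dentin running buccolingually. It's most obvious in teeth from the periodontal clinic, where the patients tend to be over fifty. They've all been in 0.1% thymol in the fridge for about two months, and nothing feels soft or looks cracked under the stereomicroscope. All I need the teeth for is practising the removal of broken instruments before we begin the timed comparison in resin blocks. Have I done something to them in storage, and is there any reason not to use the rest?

You haven't harmed them, and they're fine to use. This is the butterfly effect, a normal result of tubular sclerosis. Mineral fills the tubules on the mesial and distal sides first, so that dentin scatters less light and looks glassy. It increases with age, which fits your periodontal patients.

These roots may crack a little more readily buccolingually, so keep them moist and use ultrasonics in short, low-power bursts while practising. The sclerosis would mainly matter if you later used them for bonding, sealer penetration or tubule infection studies.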